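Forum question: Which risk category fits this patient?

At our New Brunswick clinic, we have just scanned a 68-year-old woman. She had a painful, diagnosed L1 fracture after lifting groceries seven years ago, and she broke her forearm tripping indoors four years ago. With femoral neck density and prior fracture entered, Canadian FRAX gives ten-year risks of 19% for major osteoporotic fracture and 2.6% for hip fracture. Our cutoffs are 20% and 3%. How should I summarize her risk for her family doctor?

Best answer: The natural move is to report her as below both cutoffs, on the grounds that ticking prior fracture has dealt with her history. However, that tick carries no information about which bones broke or how many. Canadian FRAX underestimates risk after multiple or clinical vertebral fractures, even years later and with density included. She comes out above both cutoffs once you allow for this.

First, check that the correction fits. It is for people aged at least 40, scored with the Canadian model and bone density, whose fractures all came more than two years before the scan. She meets those conditions. A newer fracture would need a separate recency adjustment.

Next, count separate, clinically diagnosed low-trauma fractures, ignoring the skull, neck, hands, ankles and feet, and note any that are vertebral. She has two, including one vertebral. Run FRAX with femoral neck density and prior fracture set to "yes", as you have done.

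Then take the first rule that matches.

- After two or more fractures, multiply major fracture probability by 1.3 and hip probability by 1.7.
- After one clinical vertebral fracture, multiply major fracture probability by 1.3 and leave hip probability alone.
- After one hip fracture, one other fracture or none, change nothing.

The first rule gives her 19% × 1.3 = 24.7% for major fracture and 2.6% × 1.7 = about 4.4% for hip fracture. Her vertebral fracture does not earn a second 1.3. Only now should you compare with your cutoffs.

Give the doctor both the original and adjusted figures, with the reason for the difference. The multipliers have not been validated outside the population they came from, the hip factor is rough, and the excess may be smaller after exactly two fractures. In her case, a considerably smaller increase would still cross both cutoffs.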